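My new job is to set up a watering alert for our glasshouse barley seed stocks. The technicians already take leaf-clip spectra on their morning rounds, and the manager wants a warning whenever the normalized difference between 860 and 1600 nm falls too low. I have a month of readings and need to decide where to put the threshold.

An overturned leaf could silence this alarm. In wheat flag leaves, higher near-infrared and lower 1600 nm reflectance make the underside seem wetter, probably through structure or composition, since the strong water bands indicate the top. Barley may differ, so I must check before pooling readings. I'll scan watered and drying leaves on both sides and test the paired differences in each group. If they disagree, I'll set the threshold for one specified side, or switch to PROSPECT-fitted water thickness after confirming that flipping leaves it unchanged.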